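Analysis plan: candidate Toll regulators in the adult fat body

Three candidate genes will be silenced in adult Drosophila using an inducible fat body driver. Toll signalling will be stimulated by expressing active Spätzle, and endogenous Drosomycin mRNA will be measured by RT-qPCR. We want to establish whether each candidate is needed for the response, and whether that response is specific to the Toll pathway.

Dependence on Relish does not by itself demonstrate Imd signalling. In cultured S2 cells of at least one stock, a Spätzle-induced Drosomycin reporter falls when Relish is silenced and holds steady when Imd is silenced. Laboratories do not all find this, and it has not been established for whole flies or the endogenous gene. We will therefore test Relish before trusting it, since a similar effect here could make a sound assay look nonspecific.

1. We will cross the driver to GFP, Imd, MyD88, Relish and candidate RNAi lines, with and without the Spätzle transgene. Imd will be the designated negative control and MyD88 the blocking control.
2. We will collect at least three independent pools per condition, matched for age, sex, genetic background and number of UAS transgenes, and verify depletion of each target.
3. In flies without the Spätzle transgene, we will confirm that Imd and Relish RNAi each reduce Attacin A induction by heat-killed E. coli. A line that fails will be replaced, because an ineffective knockdown would spare Drosomycin for a trivial reason.
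4. For each pool we will calculate ΔCt as Drosomycin Ct minus reference gene Ct. Subtracting the mean ΔCt of the matching GFP group gives ΔΔCt, and relative expression is 2^(−ΔΔCt), provided both amplifications are close to fully efficient.
5. We will accept the assay if MyD88 RNAi blocks induction and Imd RNAi preserves it.
6. We will then compare Relish with GFP RNAi in Spätzle-expressing flies. Lower expression will exclude Relish as a negative control, while unchanged expression will admit it as a second one.

Once the assay passes step 5, candidates whose silencing reduces the induced response will advance as Toll regulators, whichever way the Relish comparison falls.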